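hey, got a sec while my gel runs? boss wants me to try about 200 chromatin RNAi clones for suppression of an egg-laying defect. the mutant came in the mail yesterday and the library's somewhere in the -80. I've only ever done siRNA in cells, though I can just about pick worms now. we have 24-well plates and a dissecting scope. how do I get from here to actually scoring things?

Start with a small pilot. Grow and freeze the mutant, then check that its defect is obvious beside N2 on empty vector (L4440), with unc-22 twitching as your RNAi control. Use bleached eggs, since the RNAi bacteria (HT115) can expose background mutations that even a little regular food (OP50) masks. If the mutant lags badly, try an independent allele. Meanwhile, find your clones and pour wells of NGM with 1 mM IPTG and 25 µg/ml carbenicillin.

Grow clones overnight in LB with ampicillin, spot about 40 µl per well, dry, and leave overnight at room temperature. Bleach gravid adults (get someone to show you), hatch overnight in M9, and add about 20 L1s per well.

After roughly four days at 20°C, score bloated or bagged adults and laid eggs, blind. Sterile worms can look suppressed, so insist on seeing eggs on the agar.

Then screen 50 clones at a time in duplicate, and retest and sequence hits. Allow about six weeks.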